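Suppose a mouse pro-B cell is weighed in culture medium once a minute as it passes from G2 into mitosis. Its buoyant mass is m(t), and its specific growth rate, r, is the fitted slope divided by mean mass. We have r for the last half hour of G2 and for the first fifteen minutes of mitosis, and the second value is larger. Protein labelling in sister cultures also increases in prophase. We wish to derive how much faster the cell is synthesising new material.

Write m = B + S, where B is biosynthetic material and S is other solute, since water contributes almost nothing. Then r = (dB/dt + dS/dt)/m. Mitotic swelling can make dS/dt positive, and increased labelling cannot show that term is zero. So remeasure with swelling verifiably suppressed, starting with 10 µM EIPA. Provided G2 growth and translation are unchanged by the drug, the remaining rate approximates (dB/dt)/m. Defining R = r(mitosis)/r(G2), R(EIPA) estimates the biosynthetic change, and mean R(vehicle) minus mean R(EIPA) estimates the swelling-associated part. Solute uptake here is inferred, and evidence is limited.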